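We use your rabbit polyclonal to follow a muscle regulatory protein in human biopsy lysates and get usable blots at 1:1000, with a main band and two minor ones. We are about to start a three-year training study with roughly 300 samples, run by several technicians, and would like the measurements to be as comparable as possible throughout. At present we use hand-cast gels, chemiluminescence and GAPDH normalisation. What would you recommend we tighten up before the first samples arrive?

The most valuable steps are to secure one antibody lot for the whole study, replace GAPDH with total protein normalisation, and put a common reference sample on every gel.

1. Reserve the antibody now, because polyclonal lots can differ. Forty blots at 10 ml and 1:1000 need 400 µl, so allow about 1 ml for pilots and repeats. Aliquot it, store it as the datasheet directs and dilute it fresh. If a lot change becomes unavoidable, compare both on the same samples.

2. Normalise to a total protein stain imaged before blocking. Muscle GAPDH varies with fibre type, can shift with training and saturates easily.

3. Make a large pool of representative muscle lysate and freeze single-use aliquots at −80 °C. Run it in two lanes per gel and express results relative to it. A second pool gives you an independent check on drift.

4. Run a dilution series, roughly 2.5 to 40 µg, and choose a load in the middle of the linear range for both target and stain.

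5. Keep all of a participant's time points on one gel, with study groups balanced across gels and technicians blinded. Run duplicates on separate gels if tissue allows.

6. Standardise biopsy timing after exercise, time to freezing and extraction. Store tissue at −80 °C and process each participant's set together, ideally in a few large batches.

7. Switch to one type of precast gel and fix the transfer and incubation conditions. Fluorescent detection is preferable if you have a scanner, but chemiluminescence is fine with a digital imager, consistent substrate and unsaturated exposures.

8. Decide beforehand which band you will quantify, and record the others separately. Any of the three, including the strongest, could be your protein, a variant of it or a cross-reaction. Unless a knockout has already settled this for the antibody in muscle, check which bands weaken after knockdown in human myotubes and also appear with an antibody against a different region. Overlapping immunogens can share cross-reactions, whoever supplies them. If you use a size standard, choose untagged protein, since tags can slow migration more than their mass predicts.

Finally, have every technician run the same six to eight practice lysates. A between-gel CV under about 15 to 20% is a reasonable target, and the results will let you set rules for repeating a gel before any study data exist.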